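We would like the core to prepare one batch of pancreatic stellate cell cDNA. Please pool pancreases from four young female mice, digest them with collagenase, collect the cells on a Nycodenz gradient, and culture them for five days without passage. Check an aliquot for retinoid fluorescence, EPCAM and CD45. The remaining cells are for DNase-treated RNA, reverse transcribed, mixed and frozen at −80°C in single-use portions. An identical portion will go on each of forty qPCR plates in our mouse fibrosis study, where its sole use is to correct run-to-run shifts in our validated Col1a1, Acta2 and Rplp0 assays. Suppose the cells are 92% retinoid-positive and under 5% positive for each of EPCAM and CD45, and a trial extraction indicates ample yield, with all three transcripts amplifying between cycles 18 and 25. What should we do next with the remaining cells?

A sample used to correct run-to-run shifts has to contain the same amount of each target on every plate and amplify reliably in each assay. The findings on these cells matter only so far as they bear on those requirements.

The culture is not perfectly pure, and small epithelial and leukocyte populations may contribute RNA. Five days in culture also begins to activate stellate cells, raising Col1a1 and Acta2, and four young females cannot represent every animal in a fibrosis study. All of this would matter if the cDNA stood for quiescent cells or served as a biological baseline. Here, whatever the cells contribute is mixed into one batch and appears identically on all forty plates, so it cancels when study samples are compared. Further purification would cost cells without improving the correction.

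Could the calibrator shift for reasons that the study samples do not share? That would be more serious, because the correction would then write an error into every result on the plate. Scarce templates fluctuate through random sampling, but transcripts amplifying between cycles 18 and 25 are well clear of that range. Gradual degradation could imitate drift between runs, but cDNA is stable at −80°C, and single-use portions avoid repeated thawing. Mixing before dispensing removes differences between reverse transcription reactions. Genomic DNA is a particular consideration for Rplp0, which has processed pseudogenes, but the RNA will be treated with DNase, and any trace left would be constant and small beside so abundant a transcript.

Running out partway through would force a change of calibrator, yet the trial indicates ample yield. It also shows that all three targets are already plentiful, so longer culture or stimulation to raise the fibrosis markers would offer nothing useful.

There is good reason to be confident that this material will do its job. The core should harvest the remaining cells now, prepare the DNase-treated RNA, reverse transcribe it, mix the cDNA thoroughly and freeze the single-use portions at −80°C.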